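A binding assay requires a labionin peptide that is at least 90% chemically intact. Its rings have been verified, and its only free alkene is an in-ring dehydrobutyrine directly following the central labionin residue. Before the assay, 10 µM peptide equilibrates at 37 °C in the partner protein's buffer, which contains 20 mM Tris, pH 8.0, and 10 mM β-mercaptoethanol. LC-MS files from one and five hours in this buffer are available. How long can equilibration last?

Borrowing linear dehydrobutyrine's sluggishness would suggest many hours, but an adjacent labionin can strongly accelerate thiol addition despite its bulk.

With thiol in thousandfold excess, intact peptide U follows dU/dt = −kU, so the converted fraction is f = 1 − exp(−kt). Assuming similar ionization, f = A/(A + U), where A is the +78.01 Da signal. Hence k = −ln(1 − f)/t, and 90% survives until t = 0.105/k.

A plausible k of 0.4 per hour allows only about fifteen minutes. That rate has narrow support, so calculate yours at both times and check that the values agree.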